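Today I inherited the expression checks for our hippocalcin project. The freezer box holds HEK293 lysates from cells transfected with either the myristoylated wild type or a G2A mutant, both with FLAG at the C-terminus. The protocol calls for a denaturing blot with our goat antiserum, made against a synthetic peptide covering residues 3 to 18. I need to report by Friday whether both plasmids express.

I could get an empty wild-type lane from a perfectly good plasmid. Myristate can prevent a polyclonal serum from recognizing the adjacent peptide, despite SDS and despite Gly2 lying outside the immunogen. Support for this comes from only one serum, so I will check ours by probing dilutions of both lysates with it and with anti-FLAG. FLAG will decide whether each plasmid expresses. If wild type looks much fainter with the serum at matched FLAG signal, I have a detection problem and will stop using the serum to compare amounts.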